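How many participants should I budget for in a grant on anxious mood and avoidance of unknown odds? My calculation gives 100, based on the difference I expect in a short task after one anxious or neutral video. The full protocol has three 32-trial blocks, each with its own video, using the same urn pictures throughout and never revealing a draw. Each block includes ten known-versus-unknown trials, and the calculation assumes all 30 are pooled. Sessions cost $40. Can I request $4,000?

That budget is defensible if you change the schedule. Your expected effect describes choices after a first video, but 20 of your key trials follow later ones. Further videos may keep people reporting anxiety while affecting their choices less and less.

Start by pricing the current design. The fraction of the initial effect left after pooling is R = Σ w_b × λ^(b−1), with w_b the share of key trials in block b and λ the retention per block. Your shares are each one third, and you need roughly 100/R² people. With λ = 0.7, R is 0.73, which means about 190 people and $7,600. With λ = 0.45, R is 0.55, which means about 330 people and $13,200.

Now move all 30 key trials into block 1. R becomes 1, and you are back at $4,000. Secondary trials go later, so don't promise full sensitivity for those.

If essential fillers push some key trials out, place those at the beginning of block 2. Use a pilot to judge whether to keep them, choosing the schedule with the largest R/√(τ² + p(1−p)/n). Here n counts key trials, p is the mean choice proportion, and τ² is the variance in true proportions among people in the same group.

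In the proposal, commit to the first-block contrast as the preregistered primary test, and recalculate power if it now has fewer than 30 trials. With any overflow, counterbalance items across blocks and specify a mixed-effects logistic regression on group, block and their interaction. Numbering blocks from zero makes the group coefficient your initial effect.

Finally, present these costs as scenarios, because the evidence behind the λ values is slim. Request pilot funds to plot group differences in choices across and within blocks. Anxiety ratings alone cannot justify assuming a constant effect.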